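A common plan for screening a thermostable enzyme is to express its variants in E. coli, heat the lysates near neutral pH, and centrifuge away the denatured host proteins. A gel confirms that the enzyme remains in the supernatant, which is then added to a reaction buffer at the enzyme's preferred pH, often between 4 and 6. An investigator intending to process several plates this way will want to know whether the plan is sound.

The plan is sound if the enzyme remains soluble and active in the final reaction mixture. The gel does not establish this, because solubility depends on pH, salt and everything else present.

Heat-enriched geranylgeranyl reductase from Sulfolobus acidocaldarius, prepared at pH 7.4, can largely precipitate at pH 5.5. This rests on a passing observation, and it is unknown whether heat damage or residual host material is responsible. For that enzyme, use unheated metal-affinity purification, which gives active protein that stays soluble at pH 5.5. For other enzymes, neither the failure nor the remedy can be assumed, and a check lasting a few hours should precede the screen.

1. Prepare a small heated sample, clarify it, and divide it in two.
2. Bring one half to the final assay buffer and pH. This is the essential step, since it creates the conditions in which the enzyme must work.
3. Dilute the other half equally at the preparation pH. This control separates the effect of the assay buffer from those of dilution and standing.
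4. Hold both for the full assay time at the assay temperature.
5. Centrifuge, and compare equivalent amounts of supernatant and pellet by SDS-PAGE. Follow the enzyme's own band, since a visible pellet may consist of host material.
6. Test the acidified supernatant on a known substrate, because dissolved enzyme is not necessarily active.

If the enzyme pellets only in acid, try metal-affinity purification from unheated lysate, which requires a His tag and resin. Elute with EDTA at neutral pH, or desalt after imidazole, which resists acidification. Repeat the check and switch if this preparation stays soluble.

If it also pellets, or if the neutral control does, change the pH, salt or enzyme concentration. Purification cannot rescue an enzyme that is itself insoluble under the chosen conditions.

If the heated enzyme stays soluble and active in acid, keep heat enrichment, spin out any host precipitate, and proceed with the screen.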